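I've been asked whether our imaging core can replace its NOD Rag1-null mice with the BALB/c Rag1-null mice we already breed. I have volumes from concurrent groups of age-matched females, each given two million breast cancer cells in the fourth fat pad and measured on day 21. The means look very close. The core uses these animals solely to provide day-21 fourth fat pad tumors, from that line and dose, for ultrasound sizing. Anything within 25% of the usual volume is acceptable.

Could the similarity mislead me? It could if I carried it to another implantation site or claimed that background never matters. Strains can match in the fat pad and diverge in the flank, so either claim would need both sites. But the core uses exactly the site, dose and day already measured. A flank group would add nothing to this decision.

I'll compare log volumes as usual and back-transform to get the BALB/c-to-NOD ratio and its confidence interval. If the whole interval lies between 0.75 and 1.25, I'll approve the switch.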